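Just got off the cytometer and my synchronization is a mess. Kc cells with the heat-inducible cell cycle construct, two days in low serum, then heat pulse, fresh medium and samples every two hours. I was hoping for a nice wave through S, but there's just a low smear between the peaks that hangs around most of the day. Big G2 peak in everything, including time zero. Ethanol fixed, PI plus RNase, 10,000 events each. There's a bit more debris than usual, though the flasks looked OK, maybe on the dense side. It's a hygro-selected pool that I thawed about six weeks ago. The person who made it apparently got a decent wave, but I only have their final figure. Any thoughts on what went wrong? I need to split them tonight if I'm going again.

My best bet is that they never synchronized, given that G2 peak at time zero. Kc cells normally spend much of their cycle in G2, and low serum is a poor way to collect them in G1. Crowding and the heat pulse would then make any restart slow and ragged. The pool may also have lost expressing cells over six weeks.

Tonight, split to about 1 million cells per ml in complete medium, and thaw an early vial if you have one. Once they are growing well, try 1 to 1.5 mM hydroxyurea for about 18 hours, wash three times and sample every two hours. Run it with and without heat, plus heated parental cells. Check a PI sample before committing to the day, gating out doublets, which inflate G2. Expect only partial synchrony, since some cells may stay in G2.

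Also stain for the induced protein a couple of hours after a pulse. If only a minority express it, use the early vial under hygromycin or gate on positive cells.

If the construct is meant to drive S entry itself, hydroxyurea would confound that. In that case, or if the block disappoints, induce asynchronous cells and give 10 µM EdU for 30 minutes before each harvest. That also shows whether your smear is replicating cells or dying G2 cells.

If expression is good but entry stays ragged and you pulse at 37 °C, try 30 minutes at 35 °C alongside. The milder pulse tightens CycE-induced S entry in salivary glands, probably because transcription recovers more evenly, but it may not help Kc cells.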